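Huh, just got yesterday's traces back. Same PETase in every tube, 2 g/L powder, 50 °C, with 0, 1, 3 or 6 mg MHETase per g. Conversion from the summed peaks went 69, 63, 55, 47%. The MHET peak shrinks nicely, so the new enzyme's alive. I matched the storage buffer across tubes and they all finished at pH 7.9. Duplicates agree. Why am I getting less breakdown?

My best bet is that the MHETase is hindering the PETase. Even low doses can interfere from the start, while clearing inhibitory MHET pays off only once it would have built up. I'd consider these causes, in order:

1. The protein gets in the way, perhaps by covering the PETase's cleft or the plastic surface, especially if it unfolds at 50 °C. Use less, run longer, or add it after digestion.
2. The sum undercounts TPA, so converting MHET looks like lost product. If you added raw areas, check this first by recalculating in moles with separate standards. Dilute samples before acidifying, since TPA can precipitate.
3. The prep carries a protease or another inhibitor that matched buffer wouldn't control for. A size exclusion step should help.

A modest dose can trail at 24 hours yet lead around 48. That doesn't hold everywhere, so check with 0, 1, 2, 3 and 6 MHETase molecules per six PETase, sampled at 12, 24, 36 and 48 hours, or longer if the curves are still converging. Choose the dose at your intended harvest time.

To separate the causes, filter a PETase-only digest and treat half with MHETase. If the total falls with no plastic present, the problem is analytical. Alongside, digest powder with PETase alone, with 6 mg/g MHETase and with 6 mg/g BSA. A similar drop with BSA supports surface crowding, though no drop doesn't exclude it. Also incubate both enzymes without PET, spin and run a gel. PETase fragments suggest proteolysis, while PETase in the pellet suggests coaggregation.

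Meanwhile, run PETase alone, then give the cleared liquid 1 mg MHETase per gram of starting PET at 30 °C until the MHET disappears. That sidesteps both the first and third causes.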